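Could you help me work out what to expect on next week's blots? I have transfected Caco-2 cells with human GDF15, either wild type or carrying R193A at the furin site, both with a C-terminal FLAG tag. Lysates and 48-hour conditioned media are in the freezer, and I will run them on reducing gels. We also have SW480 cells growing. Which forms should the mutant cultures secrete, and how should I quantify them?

The bands a precursor yields depend on the host's proteases as well as on the construct. R193A hinders processing in SW480, but in Caco-2 medium you should expect both precursor at 35–40 kDa and mature-sized protein at 12–15 kDa. Evidence for this escape is limited, so measure the ratio yourself.

1. Scan the whole precursor for two arginines separated by two residues. The motif at 209–212 is a possible, untested backup site. Cutting there would shorten the mature chain by under 2 kDa, which is easily missed.

2. Run empty vector, wild type and mutant in both lines, and blot the media for FLAG. Lysates cannot validate the mutant, because even wild type appears there almost entirely as precursor.

3. Calculate mature signal divided by mature plus precursor signal, and compare constructs within each line. Precursor held in the matrix can inflate this fraction.

4. If the small band persists, try convertase and metalloproteinase inhibitors separately, then a double mutant, checking that it is secreted.

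Call the mutant uncleavable only in a line where mature protein is negligible.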